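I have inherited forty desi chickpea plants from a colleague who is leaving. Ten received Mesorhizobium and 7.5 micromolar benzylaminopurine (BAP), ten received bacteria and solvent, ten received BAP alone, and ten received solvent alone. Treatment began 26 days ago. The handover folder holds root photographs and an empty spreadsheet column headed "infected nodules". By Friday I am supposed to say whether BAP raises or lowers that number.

The swellings behind these counts can arise in two ways. Rhizobia induce nodules and occupy their cells, while cytokinin can induce pseudonodules without any bacteria. My doubly treated plants may carry both. In chickpea, pseudonodules can turn pink inside by three to four weeks, so a pink tally could credit BAP with infections that never happened. An equal mixture would double my answer. Peripheral vascular bundles occur in both, and shape is only a hint. I need to see the cells.

1. I will use the bacteria-plus-solvent group as my positive reference and BAP alone as my negative. Solvent alone checks for contamination.
2. I will count all structures per plant. Where there are too many to section, I will draw a random sample from that plant, regardless of colour.
3. I will embed them in 3% agarose and take 100 micrometre vibratome sections through their centres.
4. I will apply 0.05% toluidine blue, pH 4.4, adjusting the time until the references separate clearly.
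5. Large central cells filled with dark purple will mean infected. Only smaller cells with unstained interiors across several sections will mean uninfected. Wall staining counts for nothing, and decayed pieces are unscorable.
6. I will multiply each plant's total by its own infected fraction and compare the inoculated groups, never transferring fractions between treatments.

To check that the pseudonodules lack rhizobia, I will take about ten from different plants, sterilise their surfaces in 1% sodium hypochlorite for five minutes, rinse, crush and plate on rhizobial medium at 28°C, with true nodules alongside. Other bacteria may grow, so I must test whether isolates nodulate sterile-grown chickpea without BAP. That will run past Friday.

The evidence on this pinkness is thin, and error rates on doubly treated roots are unknown, so my references matter. My report will leave the pigment unnamed and make no claim about nitrogen fixation.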